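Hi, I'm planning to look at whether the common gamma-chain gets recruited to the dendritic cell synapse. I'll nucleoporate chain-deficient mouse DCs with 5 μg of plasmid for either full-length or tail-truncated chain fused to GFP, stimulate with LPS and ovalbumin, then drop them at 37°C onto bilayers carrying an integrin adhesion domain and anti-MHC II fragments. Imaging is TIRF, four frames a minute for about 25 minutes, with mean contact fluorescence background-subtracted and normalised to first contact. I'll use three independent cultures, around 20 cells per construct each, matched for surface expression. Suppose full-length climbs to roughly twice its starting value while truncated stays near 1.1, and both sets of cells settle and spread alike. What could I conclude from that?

Let's ask what else could double a TIRF signal. The evanescent field decays over roughly 100 nm, so a membrane flattening against the bilayer brightens without any recruitment. But we have a second membrane protein with the same tag, at matched surface expression, in cells that settle and spread alike. Geometry would need to supply nearly a twofold rise, and the truncated chain suggests it supplies only about 10%. Bleaching should affect both similarly and would lower the signal.

Next, we might be seeing vesicles just beneath the membrane, since the tail can influence trafficking. They would have to add as much light as the whole initial signal, despite weaker excitation at depth, and we would expect conspicuous moving puncta in the movies. Without those, this is an unlikely main explanation, and delivery to the contact would still be tail-dependent recruitment.

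So we can conclude that the gamma-chain is recruited to this model dendritic cell synapse, roughly doubling over the recording, and that efficient recruitment requires its cytoplasmic tail. We haven't identified the tail's binding partner or whether signalling is needed. If we also want to say that MHC II engagement is the trigger, we should add an adhesion-only bilayer.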